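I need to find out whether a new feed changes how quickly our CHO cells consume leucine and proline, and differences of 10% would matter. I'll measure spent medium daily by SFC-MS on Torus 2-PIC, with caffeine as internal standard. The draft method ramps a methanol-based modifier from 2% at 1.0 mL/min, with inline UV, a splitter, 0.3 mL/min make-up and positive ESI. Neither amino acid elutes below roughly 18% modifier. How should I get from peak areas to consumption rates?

Most people would divide each area by caffeine's, read off concentrations and subtract one day from the next. Here that division adds noise. Under your conditions, a 2% start leaves caffeine's MS area with a relative standard deviation (RSD) near 15%, although retention is steady and make-up is on. A pulsing spray in the CO2-rich opening of the run is the likely cause. Small differences between days would be swamped.

Start at about 10% modifier instead. Only informal experience says that this calms the standard while preserving separation, but a draft method is cheap to change. Then work in this order.

1. Prepare a mixture of caffeine, leucine, isoleucine, proline and tryptophan. Tryptophan supplies a later peak that absorbs UV, which your two targets barely do.
2. Run six injections from 2% and six from 10%, collecting UV and MS together.
3. Calculate RSD as 100 × standard deviation / mean for the caffeine and tryptophan areas in each detector. Scatter restricted to caffeine in MS points to the MS end.
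4. Verify that 10% reduces it and that the earliest amino acids remain separated, especially leucine and isoleucine, which share a mass. Repeat in spiked medium, where the behaviour may differ.
5. If UV scatters too, or 10% doesn't help, inspect the diluent, injection volume, points per peak and integration. If the separation needs the low start, try labelled leucine and proline as standards and measure their precision, since their benefit here is unproven. If 2% is already precise, it can stay.
6. Calibrate area ratios with the chosen gradient. For each interval between feeds, divide the fall in concentration by the elapsed time and the mean viable cell density to get consumption per cell.

Provided the scatter falls and the separation holds, compare your feeds using rates measured with the 10% start.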